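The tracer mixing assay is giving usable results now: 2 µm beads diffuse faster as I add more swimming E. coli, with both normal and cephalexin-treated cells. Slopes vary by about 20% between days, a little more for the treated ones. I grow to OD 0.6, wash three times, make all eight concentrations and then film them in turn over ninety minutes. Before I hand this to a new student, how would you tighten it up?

I'd first fix the timing. Your last sample waits ninety minutes longer than your first, and washed cells change speed as they sit, especially in dense suspensions that run out of oxygen. If you film in concentration order, that drift goes straight into the slope. Keep one shallow, gently aerated stock, mix each concentration just before filming, and randomize the order. Film at a fixed time after loading, say two minutes, and repeat a middle concentration at the start and end. If those disagree by more than about 10%, shorten the session or add an energy source such as 10 mM lactate.

Next, measure what goes into each run. Take a short dilute movie for swimming speed, motile fraction and cell length, and check density after washing. Calibrate OD against counts separately for treated cells, since elongation changes the conversion. Then plot the increase in diffusivity against motile cell density times mean speed. If the days collapse onto one line for each cell type, you've explained the scatter.

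Standardize the preparation too. Use a fresh plate, a fixed overnight dilution and a timed cephalexin exposure, because an extra ten minutes noticeably changes length. Cephalexin can also promote clumping through the adhesin Antigen 43, so inspect your densest samples at the end of a session, and if the treated cells clump, try a strain lacking it (Δflu) for both cell types. Spin gently, around 1,500 g for five to ten minutes, and resuspend by swirling or with wide-bore tips to spare the flagella. Two washes may be enough. Keep temperature, chamber depth and the lag times used for fitting constant, film at midheight, and include a beads-only control daily. It should give roughly 0.2 µm²/s at room temperature.

A 20% spread is respectable for this assay, so I wouldn't rebuild it. Run normal and treated cells from the same split culture, and compare their slopes within each day over at least three days. For the handover, write down acceptable ranges for the checks, save a reference movie with its expected analysis output, and have the student run once alongside you from the same culture.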